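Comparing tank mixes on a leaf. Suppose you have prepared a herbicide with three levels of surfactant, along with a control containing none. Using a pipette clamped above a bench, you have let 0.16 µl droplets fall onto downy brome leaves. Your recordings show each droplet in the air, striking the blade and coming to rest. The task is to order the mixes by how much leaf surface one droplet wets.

It is customary to calculate β = D/D₀, the spread diameter over the diameter before impact. This treats the falling droplet as liquid throughout. A pipetted surfactant solution, however, may enclose bubbles, and tends to do so more often when concentrated. A droplet that is one-quarter air scores about 9% too low for its footprint, so β can fall along a series in which coverage rises. Base the comparison on area instead.

1. Compare only droplets of equal liquid volume and release height, since the effect of concentration depends on size and speed.
2. Find the diameter the liquid alone would have, Dₗ = (6V/π)^(1/3). For 0.16 µl, this is 0.674 mm.
3. Examine the frames before impact for bubbles. Mark droplets whose excess over Dₗ is greater than the scatter among controls, and estimate their air fraction as φ = 1 − (Dₗ/D₀)³. If large droplets show no bubbles, verify the volume by weighing a batch.
4. Measure each settled footprint's area, A, at the same elapsed time. An overhead view is best. The side-view estimate πD²/4 assumes a circle, which may be poor on a grass blade.
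5. Order the mixes by A. Where a dimensionless quantity is required, use √(4A/π)/Dₗ.
6. State how much area each increase in surfactant adds, as later increases may add little.
7. Graph D₀, bubble frequency, A and β against concentration. A rising D₀ beside a falling β points to the denominator.
8. Order the mixes again using only bubble-free droplets, because bubbly ones can burst into films that cover extra leaf.

Where D₀ and Dₗ agree, ordinary β is sound. Knowledge of the bubble effect rests on qualitative observation of one surfactant and one leaf species, so let your own images decide. More surfactant need not always improve coverage, and a pipette ranking does not establish nozzle performance, retention or weed control.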